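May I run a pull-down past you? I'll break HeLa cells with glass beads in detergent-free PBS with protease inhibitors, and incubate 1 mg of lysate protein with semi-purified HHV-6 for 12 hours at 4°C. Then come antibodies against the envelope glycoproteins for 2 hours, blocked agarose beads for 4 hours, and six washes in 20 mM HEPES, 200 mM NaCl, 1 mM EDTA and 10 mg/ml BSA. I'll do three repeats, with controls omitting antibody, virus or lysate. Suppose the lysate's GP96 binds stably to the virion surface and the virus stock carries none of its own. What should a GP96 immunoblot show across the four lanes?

You should see a GP96 band at about 94 to 96 kDa in the complete reaction, and little or nothing in the other three lanes.

In the full mixture, GP96 binds the virions, the antibodies bind their envelope glycoproteins, and the beads bring down the whole assembly. With no detergent, the envelopes stay intact, and a stable interaction should survive washes in 200 mM NaCl. Without antibody, nothing links the virions to the beads. Without virus, the antibodies have nothing to capture that carries GP96. Without lysate, you recover virions, but there's no source of GP96.

Could GP96, being an abundant chaperone, stick to the antibodies themselves? To mislead you, it would have to do so only when virus is present, because your no-virus lane contains the same antibodies, beads and lysate and would show that binding too. With blocked beads and six BSA-containing washes, I'd expect at most a faint background there. So I'd look for one clearly positive lane in each of the three repeats.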